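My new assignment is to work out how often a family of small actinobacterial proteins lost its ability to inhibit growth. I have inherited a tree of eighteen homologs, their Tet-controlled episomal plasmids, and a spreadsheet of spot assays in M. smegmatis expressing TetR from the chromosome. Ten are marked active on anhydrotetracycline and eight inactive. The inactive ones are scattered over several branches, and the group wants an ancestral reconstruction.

Each spreadsheet entry arose when inducer loosened TetR's grip and protein either did or did not accumulate enough to halt growth. Because release can be incomplete, even with extra inducer, my apparent evolutionary losses could be homologs that simply need more expression.

I must therefore rescore all eighteen without TetR before reconstructing anything. Using one competent batch, I will electroporate matched quantities of each plasmid, empty vector and a known inhibitor, plus a blank. Uninduced TetR cells will get the same DNA to verify its quality. Selective dilution plates will give colonies per microgram, which I will divide by the same host's empty vector figure.

My working line is a hundredfold deficit across independent repeats, since tenfold can occur without inhibition. That line may not suit this family, so I will inspect the scatter.

Any tip reproducibly positive in either test becomes active. For tips normal in both, I will sequence promoter and insert from repressor-free colonies and blot tagged protein beside a known inhibitor. Scarce proteins get coded as unknown. Only then will I count losses.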